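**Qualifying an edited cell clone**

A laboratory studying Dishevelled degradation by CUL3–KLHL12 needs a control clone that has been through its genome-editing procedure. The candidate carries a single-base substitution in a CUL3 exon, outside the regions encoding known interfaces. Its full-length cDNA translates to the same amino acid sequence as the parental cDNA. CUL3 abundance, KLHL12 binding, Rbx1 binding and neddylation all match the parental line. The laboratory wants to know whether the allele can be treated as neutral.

Accept the allele as neutral on the basis of its translated sequence and normal expression. The substitution is synonymous, so the clone makes the ordinary CUL3 protein in the ordinary amount.

More work is needed when a substitution replaces an amino acid. Even a conservative replacement far from known contacts can impair degradation while sparing assembly and neddylation, apparently because the adaptor holds its substrate less well. How often this happens is unknown. Such a variant calls for measuring adaptor–substrate binding in its presence and checking whether substrate still rises after ligase depletion.

Here there is no altered residue to exert that effect. A synonymous change can disturb splicing or expression, but the cDNA and protein measurements address those possibilities, and the binding results agree with them.

Complete the routine qualification used for any edited clone. Confirm its identity, test for mycoplasma, record the genotype and freeze early-passage stocks. Then use it as the control, keeping the parental line in the first Dishevelled experiments to reveal ordinary clonal variation.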